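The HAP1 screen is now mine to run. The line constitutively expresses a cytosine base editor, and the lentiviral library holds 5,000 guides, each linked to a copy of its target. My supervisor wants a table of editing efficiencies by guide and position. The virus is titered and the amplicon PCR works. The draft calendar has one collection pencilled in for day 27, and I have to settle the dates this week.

Relying on day 27 is the main risk. Edits are permanent, but if active editor carries a cost, cells with little activity can overtake the others. Editing and replicate agreement can then fall from about three weeks, and high coverage only protects me against random drift. I should not retreat to the first week for fear of saturation either, since editing may still be low.

First, I will make two independent infections at roughly 800 cells per construct, which means 4 million infected cells each. My main harvests will be days 10, 14 and 17, with days 3, 6, 21 and 27 showing the rise and any decline. The evidence for this timing comes from a single cell line, so my own time course must decide.

Second, I will retain guides with at least 100 reads in all the samples I compare.

Third, I will plot each day's mean C-to-T editing at protospacer positions 4–8, and calculate correlations between replicates at each position and between days.

Fourth comes the choice that matters most. I want consecutive days near peak editing where replicates and neighboring days agree. Once editing or agreement slips, later harvests stay out, because they would lower the estimates and add noise. If both hold, they stay in.

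Fifth, for each guide and position within a replicate, I will divide summed edited reads by summed total reads across those days. Several harvests of one culture still count as one replicate.

Sixth, I will recheck agreement before merging, including mean squared differences, since correlation can conceal gaps at highly edited positions.

Seventh, lentiviral recombination separates guides from targets and lowers apparent editing, so I will sequence them together in an early sample. Each guide's efficiency is then edited reads / (total reads × correctly paired fraction).

If time allows, I will cross-check by transiently transfecting the editor into parental cells carrying the library and collecting about three days later.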